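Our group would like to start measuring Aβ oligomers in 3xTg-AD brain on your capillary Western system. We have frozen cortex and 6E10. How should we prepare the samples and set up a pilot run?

I'd start with a small specificity pilot, because 6E10 also detects APP, soluble APPα and C99, and SDS can both disrupt and create Aβ assemblies. A peak's size alone won't identify an oligomer.

Use three aged 3xTg-AD mice, ideally females over 12 months, and three matched wild types. Homogenize cortex in 5 to 10 volumes of cold TBS with protease inhibitors, spin at 100,000 g for an hour at 4°C, and freeze the supernatant in single-use, low-binding tubes. This removes most membrane-bound APP. Clear endogenous IgG with protein G, since anti-mouse secondary can detect its heavy chain near 55 kDa.

Run the 12 to 230 kDa module with default separation settings, and use the 2 to 40 kDa module for monomer and small species. Try 0.25, 0.5 and 1 mg/mL protein against 6E10 at 1:25 and 1:100, then compare unheated samples with five minutes at 95°C. Include synthetic Aβ42 monomer and oligomers, a wild-type extract spiked with them, and a no-primary control.

Confirm candidate peaks with 82E1 and Aβ immunodepletion. These mice also overexpress human tau, which may cross-react with 6E10 near 55 kDa on conventional blots and mimic a 56 kDa oligomer. Wild types won't reveal whether that happens in capillaries, so include matched cortex from a tau-only line, such as rTg4510, with at least as much human tau. Check any 50 to 65 kDa peak by tau depletion, and leave it out of your oligomer totals until it is identified.

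If the signal is too weak, concentrate by immunoprecipitation or switch to an oligomer-selective ELISA. For native sizes, use size-exclusion chromatography followed by ELISA.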